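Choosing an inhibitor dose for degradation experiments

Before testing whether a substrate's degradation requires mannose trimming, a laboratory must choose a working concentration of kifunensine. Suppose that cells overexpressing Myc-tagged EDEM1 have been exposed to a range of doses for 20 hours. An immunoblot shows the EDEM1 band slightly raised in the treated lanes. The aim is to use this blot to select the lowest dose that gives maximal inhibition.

Base the dose on the part of the shift that PNGase F removes. Denature each lysate, digest half, and run both halves alongside the corresponding vehicle samples, keeping the digests together. Verify that digestion is complete, for instance by checking that more enzyme lowers the bands no further. For each dose, calculate:

Glycan shift ≈ gap from vehicle before digestion − gap from vehicle after digestion.

Choose the lowest concentration at which this value levels off. If it is too small to resolve, use a reporter glycoprotein with efficient signal cleavage and a clearer shift.

Raw mobility can mislead because lengthy, high-dose treatment can leave EDEM1 migrating slowly even after deglycosylation. An uncorrected curve may therefore combine two responses and plateau at the wrong dose. One candidate for the second response is further delay in the already slow removal of EDEM1's signal sequence. That segment would contribute some 2–4 kDa, much like retained mannose, so a believable shift offers no reassurance. The mechanism is unproven, and the effect may not extend to short exposures or endogenous protein.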